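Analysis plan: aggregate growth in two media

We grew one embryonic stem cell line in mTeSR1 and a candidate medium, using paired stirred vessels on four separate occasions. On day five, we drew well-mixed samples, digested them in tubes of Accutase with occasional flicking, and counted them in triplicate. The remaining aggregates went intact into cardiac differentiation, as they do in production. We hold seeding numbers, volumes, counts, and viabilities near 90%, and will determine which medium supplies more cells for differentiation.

The natural first choice is to compare viable fold expansion, and we will use it. That comparison can mislead when counts follow stirring in enzyme inside the vessel. A new medium may leave cells more vulnerable to that step, and lysed cells disappear without registering as dead. Our counts come from gentle tube digests, and the production aggregates remain whole. There is no stirred dissociation whose recovery needs measuring.

For each vessel, we will average the triplicate counts and correct for any concentration or dilution during sample preparation. Fold expansion will equal viable cells/mL multiplied by culture volume, divided by viable cells seeded.

Within each occasion, we will subtract log expansion in mTeSR1 from log expansion in the candidate. We will calculate the mean of these four differences and its 95% t interval with three degrees of freedom, then exponentiate to report a ratio. Repeated counts will not be treated as independent cultures.

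Viability and morphology will be reported alongside the ratio. Conclusions will apply to this line and feeding schedule.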